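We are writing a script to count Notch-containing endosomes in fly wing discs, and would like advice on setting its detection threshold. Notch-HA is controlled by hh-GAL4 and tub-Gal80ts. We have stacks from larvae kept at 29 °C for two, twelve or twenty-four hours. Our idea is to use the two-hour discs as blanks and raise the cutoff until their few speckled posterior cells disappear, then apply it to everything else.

That cutoff would probably erase real protein. Two hours without Gal80ts repression can be enough for isolated cells in the hh domain to make detectable Notch-HA. Set background from the anterior compartment instead, and check unshifted larvae for leakiness. Do not count the early speckles as endosomes either, because Notch at that stage lies in endoplasmic reticulum around the nucleus. Evidence for this is qualitative, so verify it with Calnexin. These cells also offer a useful starting point: return larvae to 18 °C after two warm hours, and look for Rab5- or Rab7-positive Notch about four hours later.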